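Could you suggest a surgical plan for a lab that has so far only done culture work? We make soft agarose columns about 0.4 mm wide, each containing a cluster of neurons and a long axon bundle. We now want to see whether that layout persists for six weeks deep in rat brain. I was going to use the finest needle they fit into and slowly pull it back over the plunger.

Cover the needle tip with a sealed, breakable sheath. Open needles, however gently withdrawn, occasionally leave such grafts in rat brain with compressed clusters and wavy axons. The basis is scant qualitative histology, but you could mistake the damage for six weeks of deterioration.

Heat-seal one end of close-fitting Isoplast 2510 tubing, trim the seal to 0.5 mm, and nick it lengthwise three times. Slide it over the loaded needle, open the dura and descend. At the target, steady the needle, pull the sheath up to rupture it, and withdraw both while the plunger stays fixed.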